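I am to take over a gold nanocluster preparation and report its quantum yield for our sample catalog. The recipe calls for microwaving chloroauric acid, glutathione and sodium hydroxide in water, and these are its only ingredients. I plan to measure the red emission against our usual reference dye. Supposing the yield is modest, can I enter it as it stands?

Red gold clusters remind me of albumin grades. When clusters are microwaved in alkaline bovine serum albumin, the ≥96% grade gives lower yields than ≥98%, and palmitic acid improves defatted protein. But my ligand is glutathione. There is no albumin to bring along variable fatty acids or impurities, and no ethanol or surfactant in the mixture.

So this is a routine measurement. I'll record absorbance and integrated emission for the sample and reference, calculate the yield as usual, and enter that value in the catalog.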